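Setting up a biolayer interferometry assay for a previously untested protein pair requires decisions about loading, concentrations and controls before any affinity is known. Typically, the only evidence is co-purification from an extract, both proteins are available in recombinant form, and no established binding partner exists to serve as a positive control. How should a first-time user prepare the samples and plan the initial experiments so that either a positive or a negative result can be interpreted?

Plan to test both orientations over a wide concentration range, with independent evidence that each protein is in good condition. Run both over size exclusion, check folding by thermal shift or circular dichroism, and exchange them into one buffer, such as HEPES saline with 0.05% Tween 20, adding 0.1% BSA for the assay. Retain any cofactors present during co-purification.

Biotinylate each at about one biotin per molecule and remove free biotin. Hydrate streptavidin sensors for ten minutes, then load at 5 to 10 µg/mL to roughly 1 nm. After a stable baseline, test the partner at 0.01, 0.1, 1 and 10 µM, allowing five minutes for association and ten for dissociation. Include a loaded sensor in buffer for drift, and sensors carrying an unrelated protein at every concentration for nonspecific binding. An antibody against the loaded protein confirms its presence, though not its folding.

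A credible positive is reproducible, rises with concentration, exceeds the reference and is competed by the unbiotinylated form of the loaded protein. Follow it with lighter loading and a series spanning 0.1 to 10 times the estimated KD.

A negative in both orientations means only that these preparations show no binding in that range. Try a solution method such as ITC, then test whether the bait captures its partner from extract, which would suggest a missing subunit or modification. If either protein is a noncovalent homodimer, the site might instead be buried between its subunits. To check, tether it through one subunit, try a brief pulse at pH 2 to 3, confirm that the loading signal halves, and retest with an acid-treated reference for stickiness.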